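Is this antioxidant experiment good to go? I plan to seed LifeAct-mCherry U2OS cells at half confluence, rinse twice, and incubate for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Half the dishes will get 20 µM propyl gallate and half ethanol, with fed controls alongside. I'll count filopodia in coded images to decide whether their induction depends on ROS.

Best answer. You are letting a single scavenger speak for a whole set of interconverting chemicals. Depleting one member can enrich another, and the members differ in where they can travel and what they can trigger. A response can therefore depend entirely on oxidants and still strengthen under an antioxidant.

In your cells, the likely sequence is that membrane oxidases put superoxide into the medium, where it is largely stranded until it becomes H₂O₂. Propyl gallate probably speeds that step, as superoxide dismutase would. The mechanism is inferred, but under your conditions the compound does push filopodia numbers above starvation alone. Your plan would call the response ROS-independent when it isn't.

Add three comparisons before running it. The main one is starvation with and without 60 µg/mL catalase, which destroys extracellular H₂O₂, ideally with a heat-inactivated control. Next, give cells in complete medium 0.2 mM H₂O₂ for two hours, beside untreated ones. Finally, starve cells with propyl gallate and catalase together, keeping the ethanol equal.

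Score number separately from length, since propyl gallate adds filopodia without lengthening them. You have support for H₂O₂ mediation if catalase suppresses induction and peroxide reproduces it, and a stronger case if catalase also wipes out the propyl gallate enhancement.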